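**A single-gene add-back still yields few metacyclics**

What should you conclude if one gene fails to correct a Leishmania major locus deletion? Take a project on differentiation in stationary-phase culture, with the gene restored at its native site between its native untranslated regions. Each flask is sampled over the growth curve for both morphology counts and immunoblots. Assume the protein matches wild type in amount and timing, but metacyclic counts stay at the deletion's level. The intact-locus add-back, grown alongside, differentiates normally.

**Diagnosis.** The gene cannot replace the whole locus under these growth conditions.

**Reasoning.** Failed complementation can mislead when expression is confirmed in culture and the phenotype is then scored in sand flies. A restored L. major gene can look normal in medium, and even be transcribed in the insect, without showing protein there. Claims about development in flies therefore call for staining parasites from the gut.

In this project, the blots and the counts come from the same flasks at the same times. The protein has been shown to be present, at its normal level, under exactly the conditions in which it fails to restore differentiation. Culture validation is the appropriate evidence. Rescue by the intact locus also shows that the mutant is repairable and that the counting method can detect recovery.

**Action.** Accept the result and keep the existing construct. Present the blots with the counts, give the medium and sampling times, and report that the gene alone is insufficient to restore metacyclic production in stationary-phase culture.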